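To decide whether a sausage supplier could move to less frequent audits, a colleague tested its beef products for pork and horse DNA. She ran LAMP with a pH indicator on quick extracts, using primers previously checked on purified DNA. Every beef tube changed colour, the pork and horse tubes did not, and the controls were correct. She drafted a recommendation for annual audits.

The recommendation is premature. In sausage extract, either adulterant assay could amplify too weakly to shift the pH, even while the beef assay works. Retest the pork and horse negatives by qPCR before changing the schedule. Then spike verified beef sausage with replicate dilutions of each meat, and compare colour with qPCR and with gels of the finished reactions, opened in a separate area. Ladders in unchanged tubes expose missed product. Colour alone can support future audit decisions only for targets that match qPCR in sausage.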